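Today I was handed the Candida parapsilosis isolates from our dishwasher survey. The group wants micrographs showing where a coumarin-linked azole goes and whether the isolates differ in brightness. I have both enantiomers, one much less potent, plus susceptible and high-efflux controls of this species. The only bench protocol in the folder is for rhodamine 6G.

I shouldn't simply swap dyes. In C. albicans, buffer suits rhodamine, whereas coumarin azoles need rich medium to distinguish the controls. Even added glucose leaves them dark in buffer. Growth is the suspected reason, but the evidence is slim and my species is different.

My first job is therefore to put both controls through PBS, PBS plus 2% glucose, and YPAD. I'll refresh overnights 1:50 in YPAD, shake two hours at 30 °C, transfer into each medium and allow two hours with 1 µM probe before washing. I expect YPAD to work best. Wherever the susceptible control is blank, darkness tells me nothing.

Next comes timing, since I'm staining with an antifungal. If the potent enantiomer keeps brightening after the weak one levels off, it may be breaching membranes and admitting more of itself. I'll compare isolates before that point, at the smallest workable dose, and use the weak form for localization past two hours.

I'll report background-subtracted cell means averaged over independent runs, within this species only. Claims about pumps or resistance must wait for rhodamine efflux and susceptibility tests.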